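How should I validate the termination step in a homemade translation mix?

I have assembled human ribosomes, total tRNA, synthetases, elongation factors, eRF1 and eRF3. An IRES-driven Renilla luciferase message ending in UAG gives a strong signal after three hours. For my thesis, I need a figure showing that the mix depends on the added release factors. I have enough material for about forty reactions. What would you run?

Most people would leave out both factors and expect luminescence to collapse. It may barely move. Given hours, a mismatched aminoacyl-tRNA apparently decodes the stop, and the ribosome goes on to make a longer enzyme that can still work. Build your figure around product size.

1. Put a tag on the N terminus. Find the next in-frame stop and the transcript end, allow 0.11 kDa per extra codon, and choose a gel that resolves those extensions.

2. Run complete reactions, reactions without both release factors, and reactions without an elongation factor, which show real loss of synthesis. Divide each between the luminometer and a Western blot.

3. Plan a linear activity axis, with the first two bars both high. If a small gap matters, get a standard deviation from a pilot. About 16 × (standard deviation / difference)² independent reactions per condition gives 80% power at 5% significance.

4. Look for larger bands without release factors. This is the key readout. Some normal product may remain, and several weak bands can resemble poor synthesis, so read the entire lane. Scale up faint reactions, and remove abundant tagged elongation factor if it distorts migration.

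5. Digest an aliquot with RNase A. A surviving shift suggests extended protein, while a vanishing one indicates peptidyl-tRNA. To detect the latter, use a neutral-pH gel and a known stalling construct.

6. Test contamination directly, because bright reactions do not prove it. Blot one reaction's worth of each cell-derived component for both factors, beside standards diluted to about one fiftieth of the working dose.

7. Repeat with another protein. Before calling anything release factor independent, confirm that an ordinary stop gives shifted products in that mix.

The evidence comes from one system at 6 mM total magnesium, which may encourage miscoding. Extension was inferred, the active species was not identified, and other labs' results are mixed. Check your own mix, since shorter incubations, higher fidelity, restricted tRNAs or an extension-sensitive reporter could give a much larger drop.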